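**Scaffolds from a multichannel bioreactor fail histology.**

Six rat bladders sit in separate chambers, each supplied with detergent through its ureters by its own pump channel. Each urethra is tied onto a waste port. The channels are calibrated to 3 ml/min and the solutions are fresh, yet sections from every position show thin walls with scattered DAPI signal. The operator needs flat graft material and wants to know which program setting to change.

**Likely cause.** The urethral connections make the bladders fill. Distension may seem useful for driving detergent inward, but it leaves two to three times as much DNA and strips much of the collagen and glycosaminoglycan. Programming more SDS removes little extra DNA while costing more matrix.

**Remedy.**

1. Load new frozen and thawed bladders, each with its apex cut away as the outlet.
2. Keep both ureters connected, and leave the urethra off the waste port.
3. Position each opening above the waste level, and vent the chamber so that the drain adds no backpressure.
4. Watch every position at 3 ml/min. Clear or enlarge the opening of any bladder that swells.
5. Program 6 hours of 1% Triton X-100, 1 hour of deionized water, 2 hours of 1% SDS and a 24-hour water rinse.

**Confirmation.** These settings are not validated for every chamber design. Before a full run, compare DNA, collagen, glycosaminoglycans and thickness with untreated bladder, and make sure the DAPI signal is gone.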